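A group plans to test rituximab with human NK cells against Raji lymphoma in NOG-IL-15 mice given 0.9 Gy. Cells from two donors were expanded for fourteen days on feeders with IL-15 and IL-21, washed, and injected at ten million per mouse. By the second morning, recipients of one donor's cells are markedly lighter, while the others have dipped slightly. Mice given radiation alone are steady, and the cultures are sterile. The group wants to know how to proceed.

Simply labeling one donor unusable would overlook the state in which the cells were injected. Feeders and cytokines drive NK cells into strong activation, to a degree that varies by donor. Washing removes the medium but leaves that state intact. The cells therefore enter a host sensitized by radiation while primed to release IFN-γ, and weight falls within 24–48 hours. That is too early for typical graft-versus-host disease, so T-cell depletion would not address it.

It follows that activation should subside in the flask. Because these mice make human IL-15, the cells will regain survival support on arrival. Wash the expanded cells, reseed them at one million per mL in RPMI with 10% serum, and withhold cytokines for the last two to four days. CD69 should decline while viability and CD16 hold, and engraftment and antibody-dependent killing appear to survive the pause.

This reasoning has limited experimental backing, and IFN-γ may be only a marker. Retest both donors in irradiated mice after a 48-hour rest. If weight still drops, try four days or replace the donor.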